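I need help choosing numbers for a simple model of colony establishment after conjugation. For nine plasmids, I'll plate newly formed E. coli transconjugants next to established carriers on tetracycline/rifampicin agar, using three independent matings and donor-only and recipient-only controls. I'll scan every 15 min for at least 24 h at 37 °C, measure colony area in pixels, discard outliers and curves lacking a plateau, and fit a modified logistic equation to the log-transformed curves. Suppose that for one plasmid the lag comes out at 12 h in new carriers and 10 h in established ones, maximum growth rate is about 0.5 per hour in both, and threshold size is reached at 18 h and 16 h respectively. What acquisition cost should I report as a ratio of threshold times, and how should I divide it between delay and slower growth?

If your estimate turned out wrong despite clean controls, I would first suspect the curve filter. Donor-only and recipient-only plates cannot reveal selective loss of late colonies, and new carriers are more likely to miss a plateau before scanning ends. Discarding them would understate the cost. However, your typical new colony reaches threshold at 18 h, leaving at least six more hours, and you can scan longer. As a rough illustration, losing a tenth of the new colonies, all four hours later than the rest, would move a true mean ratio of 1.15 to 1.125. That is a modest bias, and exclusion counts for each group would show whether even that much occurred.

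Those controls also cannot show why new carriers wait. Some delay may reflect the time needed to express tetracycline resistance, particularly if established carriers were already induced. This could account for an appreciable part of two hours, so it limits transfer of the number to antibiotic-free conditions. For establishment on your selective agar, though, becoming resistant is part of the process you are modelling.

Your numbers agree internally, since both groups take six hours from the end of lag to threshold, as equal growth rates predict. Report an acquisition cost of 18/16 = 1.125, or about 12.5% longer to threshold under these conditions. Assign the whole two-hour difference to delay and none to slower growth, using lags of 12 h and 10 h with a shared rate of 0.5 per hour. These are apparent lags and growth rates of colony area.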